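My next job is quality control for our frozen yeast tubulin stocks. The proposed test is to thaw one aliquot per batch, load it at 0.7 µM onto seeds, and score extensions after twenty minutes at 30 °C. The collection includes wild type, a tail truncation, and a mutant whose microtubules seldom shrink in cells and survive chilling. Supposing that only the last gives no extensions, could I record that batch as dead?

This is one pass mark for proteins with different appetites for assembly. A test of growth on templates can fail from either side: scarce subunits don't add, while abundant ones may polymerise or aggregate away from the template. What counts as abundant depends on how readily they stick together.

For the cold-stable mutant, 0.7 µM could already be excessive. I would then discard good stock, purify more, and watch it fail again. Equally, the batch really could be dead. Empty seeds can't tell me which.

So that batch needs a dilution series before it gets a verdict, with pure mutant running from 0.9 to around 0.1 µM. I mustn't stop at 0.5 µM just because wild type does little below it. If growth appears lower down, the batch is active, and I'll record rates at several concentrations. With no range in common, its fitted slope is what I'll set beside wild type's.

If it stays blank throughout, I'll try half mutant and half wild type at totals of 0.5, 0.7 and 0.9 µM, against pure wild type at each total and at 0.45 µM. Inert protein should leave each blend behaving like its wild-type half. Blending is too little tested for failure to be decisive, but if the blends grow and 0.45 µM wild type doesn't, I'll record the batch as active in a mixture.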